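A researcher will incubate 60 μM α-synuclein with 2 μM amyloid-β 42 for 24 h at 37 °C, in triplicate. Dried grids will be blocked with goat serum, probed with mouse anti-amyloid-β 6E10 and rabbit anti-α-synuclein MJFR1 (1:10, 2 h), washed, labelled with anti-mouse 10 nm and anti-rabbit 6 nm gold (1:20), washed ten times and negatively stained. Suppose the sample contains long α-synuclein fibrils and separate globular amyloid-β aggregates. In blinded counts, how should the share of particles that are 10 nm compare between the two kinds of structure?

The share of 10 nm particles should be much higher on the globular aggregates than on the fibrils. Most gold on the globules should be 10 nm, while most gold along the fibrils should be 6 nm.

This follows from the antibody pairing. Mouse 6E10 recognises the N-terminal region of amyloid-β and is detected by the anti-mouse 10 nm conjugate. Rabbit MJFR1 recognises the C-terminal region of α-synuclein and is detected by the anti-rabbit 6 nm conjugate. Both epitopes generally remain accessible in aggregates, the different host species keep the two labels separate, and the gold sizes can be distinguished by electron microscopy.

The thirtyfold excess of α-synuclein might seem a problem, since unassembled protein can adsorb to the grid and attract 6 nm gold near the globules. To erase the contrast, however, background labelling would have to overwhelm the specific labelling of the structures. That is unlikely after serum blocking and extensive washing, particularly as gold is scored on each structure, where its own antigen is concentrated. Some stray particles will make the shares less extreme than 100% and 0%, without changing their order.

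Differences in antibody affinity or gold access likewise affect the exact percentages, but the same reagents act on both structures on the same grid. Blinded counts should therefore show clear enrichment of 10 nm gold on the amyloid-β globules in all three replicates.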